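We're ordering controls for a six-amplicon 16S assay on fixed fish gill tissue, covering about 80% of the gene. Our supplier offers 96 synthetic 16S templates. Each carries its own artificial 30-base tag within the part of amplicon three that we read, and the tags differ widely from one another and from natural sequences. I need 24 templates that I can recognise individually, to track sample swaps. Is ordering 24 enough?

It is enough. You would need to draw extra candidates if you were picking natural sequences from a large unclustered database, where relatives often differ only outside the amplicons and most entries cannot be singled out. Here every template has a distinguishing tag inside the sequenced bases, so all 24 will be recognisable. Add one to each sample, sort the reads by primer, and count the tags in amplicon three. Flag any sample with a missing or unexpected tag, and remove the control templates' reads before calculating community abundances.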